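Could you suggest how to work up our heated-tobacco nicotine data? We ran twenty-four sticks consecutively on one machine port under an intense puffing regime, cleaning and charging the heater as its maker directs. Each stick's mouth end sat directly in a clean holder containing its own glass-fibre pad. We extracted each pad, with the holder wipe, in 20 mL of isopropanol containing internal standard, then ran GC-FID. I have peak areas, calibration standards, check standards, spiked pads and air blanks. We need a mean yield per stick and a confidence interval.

You can use all twenty-four sticks in a conventional calculation.

Run order becomes a concern when heated-tobacco aerosol travels through shared tubing and a filter on its way to an online analyser. Accumulating condensate can then hold back nicotine, leaving only the earliest sticks trustworthy. Your aerosol landed directly on a separate pad each time, and you extracted both the pad and the holder wipe. The deposit is your sample, and there is no shared sampling line ahead of it.

1. Fit the calibration using the ratio of nicotine to internal-standard peak area against nicotine concentration. Inspect the residuals and make sure that every extract falls within the calibrated range.

2. Review the check standards and spiked pads against your laboratory's usual acceptance limits. Look at the air blanks for contamination.

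3. Convert each sample's area ratio to a concentration in mg/mL, allowing for any further dilution.

4. Calculate the yield in milligrams as (sample concentration − blank concentration) × 20 mL. With one stick per pad, this is already the yield per stick.

5. Plot the yields and consult the bench record as you normally would. Exclude a result only for a documented fault, such as a leaking holder, torn pad or interrupted heating cycle. Early and late sticks count equally.

6. Calculate the mean and standard deviation, s. With all twenty-four results, the 95% confidence interval is the mean ± 2.07 × s/√24. Adjust the sample size and t value if you exclude any.

7. Report these figures with the device, product lot, puffing regime, spike recovery and any exclusions.

The interval describes this lot on this device during one session. If you also want it to cover variation between days or heaters, repeat the collection across those conditions.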